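Does a reporter that works next week also work today? Soon after a mouse heart attack, a fluorescent reporter misses most fibroblasts that already contain the activation protein αSMA, probably because it trails the protein. Sorting then leaves activated cells in the "negative" tube and blurs the comparison, although agreement becomes good later. In general, a tool's completeness belongs to a particular time.

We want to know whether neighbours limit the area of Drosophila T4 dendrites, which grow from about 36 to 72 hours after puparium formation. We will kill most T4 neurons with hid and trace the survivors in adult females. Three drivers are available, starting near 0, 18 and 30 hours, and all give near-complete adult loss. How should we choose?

Here too, coverage is known for one stage but needed at an earlier one, when untouched cells can shrink a contrast.

| Heart | Fly |
|---|---|
| Good late agreement | Near-complete adult loss |
| Early harvest | Dendrite growth |
| Missed activated cells | Lingering neighbours |
| Diluted difference | Understated overgrowth |

Neighbours awaiting death or clearance probably still supply contact cues. Unlike a harvest, though, dendrite growth cannot be postponed, so the killing must move earlier.

Hid can take days to remove pupal neurons. With the 18-hour driver, provisionally expect half the membrane signal to remain at 72 hours. Coexpress membrane GFP and image each driver at 36, 54 and 72 hours. Divide GFP by a neuropil counterstain, and compare with controls of the same age. Choose the driver that leaves least during growth while preserving the neuropil layers, with the 0-hour line as your first candidate.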